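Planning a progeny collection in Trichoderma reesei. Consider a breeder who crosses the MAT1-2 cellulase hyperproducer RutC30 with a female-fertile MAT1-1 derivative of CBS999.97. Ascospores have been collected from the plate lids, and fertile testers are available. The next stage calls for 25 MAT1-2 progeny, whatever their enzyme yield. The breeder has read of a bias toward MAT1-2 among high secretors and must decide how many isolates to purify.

The collection must be sized from the frequency among all viable progeny. In this pairing, expect only about a quarter to be MAT1-2, so 50 isolates would supply roughly half the target. The bias among high secretors is an enrichment over that low baseline.

RutC30 is heavily mutagenized and chromosomally rearranged. Spore death probably contributes to the skew, although this is unproven, and random picking cannot correct it. The evidence covers one parental pair, so check the fraction, p, by typing 50–100 unselected isolates from the actual cross.

For k wanted progeny, choose the smallest n satisfying np − 1.645√(np(1−p)) ≥ k − 0.5. With k = 25 and p = 0.25, about 95% assurance requires 131 isolates. Repeat with the lower confidence limit for a cautious budget, and divide by the establishment rate.

Spread about 30 ascospores per water-agar plate, incubate at 30°C for at least 48 hours, and pick every germling. Type against both testers, and compare the observed fraction and its interval with the planning value.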